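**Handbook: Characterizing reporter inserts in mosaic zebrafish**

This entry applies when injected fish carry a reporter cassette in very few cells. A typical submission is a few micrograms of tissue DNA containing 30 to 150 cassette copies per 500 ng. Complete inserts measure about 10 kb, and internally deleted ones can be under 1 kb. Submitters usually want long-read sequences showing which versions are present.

Divide the main amplification into four purified rounds of ten cycles, and leave the sample unfractionated.

1. **Pilot one sample.** Experience is limited and comes from proviruses in human DNA, so fish DNA may behave differently.

2. **Pre-amplify about six separate aliquots.** Give 500 ng in 50 µl six cycles with LongAmp Taq and outer primers, then use 1.0× beads. Rare targets amplify unreliably with fewer cycles.

3. **Label both ends.** Run two cycles with nested primers bearing unique molecular identifiers (UMIs) and universal tails. Purify with 0.9× beads in buffer favoring fragments over 1.5–2 kb, which may help long inserts.

4. **Run the four rounds, because this step matters most.** Start with all tagged material and universal primers, extending for ten minutes at 65°C. After every ten cycles, purify with 1.0× beads and elute in 30 µl. Seed each following round with 10 µl in fresh mix. Continuous cycling risks inadequate yield, while restarting probably sustains long templates by renewing reagents and clearing primer artifacts. Raising a guessed efficiency ratio to the fortieth power overlooks this and greatly exaggerates the advantage of short inserts.

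5. **Inspect every reaction.** Expect multiple bands reaching full length, with brightness reflecting mass. Convert to library input using fmol ≈ 1,515 × ng / mean length in bp.

6. **Sequence and build consensuses.** Retain reads as short as your smallest insert, group by UMI pair, and reject chimeric pairs. Allow about 15 reads per group to correct errors.

7. **Collapse duplicates.** Merge sequences of similar size above 99.5% identity, since each original acquires several UMIs. Infer multiple copies only from separate reactions.

8. **Compare deduplicated lengths with limiting dilution.** Templates cannot compete there, although long ones are still under-recovered. Fractionation costs material, so reserve it for demonstrated losses.

Report a partial catalogue. Roughly nine copies in ten go unrecovered, mismatched primers cause dropouts, and nearly identical inserts merge.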